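A hasty reader of an NMR fit might accept that a fat contains α crystals, although diffraction finds none. The fit allows one curve per crystal form, and the α curve probably collects signal that another describes badly.

Similarly, dividing a rat's pause after eating by its meal size assumes no baseline pause and no earlier food remaining. The omitted contributions inflate apparent satiety after small meals. Both calculations charge a structural error to the quantity being measured.

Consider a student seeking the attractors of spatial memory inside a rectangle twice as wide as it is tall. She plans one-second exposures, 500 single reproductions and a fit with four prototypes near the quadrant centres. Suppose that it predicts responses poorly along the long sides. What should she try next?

Her four points are the rigid curves or the missing baseline. Any extra attractor must be absorbed by prototypes belonging elsewhere, giving too few regions and displaced centres.

Shifting the four to the corners would retain the untested count. She should estimate the whole density through serial reproduction, which strengthens biases barely visible in one response. Begin 500 chains at random, give each response to a new observer, and continue for about 20 iterations, or longer until stable. Smooth at 0.025 of image size, expecting graded structure near edges and vertices. Accept peaks that survive splitting the chains and altering the kernel, and quote any count with its viewing time and smoothing.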